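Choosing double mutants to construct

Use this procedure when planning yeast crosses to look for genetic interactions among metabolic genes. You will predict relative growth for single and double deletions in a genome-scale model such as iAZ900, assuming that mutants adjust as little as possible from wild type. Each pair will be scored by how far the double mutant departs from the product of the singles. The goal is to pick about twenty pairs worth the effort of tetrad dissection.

A modeled flux has no fixed numerical size, because multiplying its reaction's coefficients by θ divides it by θ without changing the chemistry. Objectives that sum over fluxes inherit these arbitrary weights. In the yeast model iFF708, this can reverse lethality calls from linear minimization of metabolic adjustment (MOMA). Check for it in your model, since one reversed single-mutant call affects every score involving that gene.

1. **Split reversible reactions into nonnegative forward and backward fluxes.** This allows production to be counted in either direction.
2. **Calculate each intracellular metabolite's turnover.** Use tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, where S holds the stoichiometric coefficients. The factor θ cancels here.
3. **Minimize Σₘ|tₘ(v) − tₘ(w)| for each mutant.** Take w as the wild-type reference and impose steady state, bounds and knockouts. This gives an optimum independent of scaling.
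4. **Build a rescaled control.** Multiply a few reactions on rival routes by different factors, such as 0.01, 0.1, 10 and 100. Divide their bounds and reference fluxes by the same factors, or you will have changed the biology too.
5. **Solve several mutants in both versions, using turnover and MOMA.** Compare optimal growth and flux ranges in original units to avoid mistaking ties for changes. Results that move only under MOMA depend on notation, and results that stay put are robust to this control. A changed optimal turnover distance suggests faulty code or numerics.
6. **Inspect reactions running both ways at once.** They can supply fake turnover.
7. **Repeat with other equally plausible references.** The choice of wild type can still affect predictions.
8. **Recheck any tie-breaker.** Linear MOMA normalized by wild-type fluxes can depend on scale where those fluxes are zero.
9. **Score and select the pairs.** Even scale-independent predictions can miss most real interactions, so a low score does not rule one out. Cross the pairs whose turnover-based scores stay strong across references and tied optima.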